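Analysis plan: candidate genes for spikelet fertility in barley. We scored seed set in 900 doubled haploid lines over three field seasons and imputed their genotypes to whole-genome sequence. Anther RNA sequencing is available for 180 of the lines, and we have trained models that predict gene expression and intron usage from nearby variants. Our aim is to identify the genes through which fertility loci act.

We will use the usual additive mixed-model GWAS. When a locus acts recessively, dosage coding loses signal by assigning unaffected heterozygotes half the effect, and recessive-coded statistics should then go into S-PrediXcan and colocalization, even with dosage-trained models. Doubled haploid lines, however, have no heterozygotes. Every genotype is 0 or 2, so additive and recessive codings give the same test. We will therefore pass the additive statistics to S-PrediXcan and coloc.abf for both expression and splicing, retaining Bonferroni-significant genes with a colocalization probability, PP.H4, above 0.8.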